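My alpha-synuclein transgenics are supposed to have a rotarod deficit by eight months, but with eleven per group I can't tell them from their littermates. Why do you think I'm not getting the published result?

Most likely the deficit in your colony is smaller or later than the published one, and eleven per group is too few to see it. That number gives 80 percent power only for a difference of about 1.25 standard deviations, or roughly 60 seconds if your SD is 50. Onset also shifts with background and sex, and some A53T lines, including M83, can perform normally until close to overt disease. Check that your zygosity, background and sex match the paper, since hemizygotes can lag homozygotes by many months.

Next I'd suspect the protocol. A gentle ramp lets both groups reach the cutoff, and lighter transgenics can stay on as long as heavier, healthy littermates. Passive rotations can flatter impaired mice, but stopping at the first one can also hide a deficit if controls hold on longer. Match the paper's rod diameter, ramp, training and endpoint. Failing that, use 4 to 40 rpm over 300 seconds, three trials daily for three days with 15 minute rests, scored blind. Note the time of the first full rotation, count rotations and keep timing until the fall or cutoff. Shorter walking time fits poor coordination, while similar walking with fewer rotations and earlier falls suggests grip or motivation, so test grip strength before calling it weakness. Analyze the whole learning curve, accounting for weight and sex.

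The third possibility is reduced expression, because transgene arrays can lose copies over generations. Reconfirm genotypes, check copy number by qPCR, and blot brain or spinal cord for human alpha-synuclein against early-generation or supplier tissue. If expression has dropped, get fresh breeders.

Your existing data are the quickest way to choose among these. If the confidence interval for the difference includes the published effect, you haven't contradicted the paper. Many scores at the cutoff, or controls doing much worse than the published controls, point to the protocol or background. Comparable controls and tightly overlapping groups point to later onset or lower expression.

I'd keep this cohort and retest at ten and twelve months, adding the challenging beam and pole test now, since they often detect impairment earlier. If rotarod must be your main endpoint, plan on about 25 per group next time, enough for a difference of 0.8 standard deviations.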